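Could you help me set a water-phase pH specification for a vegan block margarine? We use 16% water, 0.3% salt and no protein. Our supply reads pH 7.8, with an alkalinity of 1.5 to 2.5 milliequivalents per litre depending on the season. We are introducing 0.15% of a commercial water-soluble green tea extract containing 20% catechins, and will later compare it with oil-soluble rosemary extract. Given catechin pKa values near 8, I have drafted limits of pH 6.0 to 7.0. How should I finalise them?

Hold off on those limits, because your water phase could be near pH 4.3. Your estimate covers only a fifth of the powder. Catechins are most stable around pH 4 or lower, so a manufacturer has reason to include food acid in the remainder. A few percent could neutralise all the bicarbonate in your supply.

Start by asking for the full specification, including acidulants, carriers and the pH of a solution. A catechin content of 20% suggests a formulated product.

Next, work out what the water receives. Your 1.5 g per kilogram goes into 0.16 L, giving about 9.4 g/L. Dissolve 0.94 g of your lot in 100 mL of process water and read the pH. This is the most useful thing you can do today. I would expect the low fours, with little effect from salt, and any citric acid added later could take it below 4. My estimate rests on limited evidence, however, and supplier acidification is unconfirmed. Your brand could be much less acidic.

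To cover the seasons, make another 9.4 g/L solution in distilled water. If it reads below 4.5, titrate 100 mL to pH 4.5 with 0.0100 M sodium hydroxide. Each 10 mL used represents 1 milliequivalent per litre. If it takes more than 25 mL, expect a pH below 4.5 all year. Between 15 and 25 mL, the pH may fall on either side as your water changes. If it takes less, or starts above 4.5, expect a higher value.

Then make the margarine with and without extract. Melt each at 80 °C until it separates, draw off the water and measure it at room temperature. Set your limits from those readings and the seasonal allowance.

Finally, add an extract-free control acidified to the tea batch's pH when you compare antioxidants. Oil-soluble rosemary should leave the pH almost unchanged, and acidity affects both metal solubility and catechin stability.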